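Trim and screen split mNG3A strands before using them as repeats

In HeLa cells expressing histone H2B fusions, four tandem copies of the native 11th strand of the split fluorescent protein mNeonGreen3A (mNG3A) are only about a third brighter than one. A single copy with its large fragment is almost as bright as the intact protein, so simply repeating it is tempting. Doing so lengthens the tag for little extra signal.

One possibility is that the repeats stick together, but this is unproven. They could instead lower the amount of tag protein, or the large fragment could be limiting.

Delete the Asp-Met-Met tail, residues 14–16, from every repeat. Screen variants with one or two aspartates added to each repeat's new C-terminus, with or without tyrosine replacing phenylalanine 12. With stable expression, the best redesign makes an eight-copy array roughly nine times as bright as the native array, with the same emission spectrum. Gain still falls short of copy number: four redesigned copies give a little over twice the signal of one.

Screen the variants as arrays of the length you need, beside the native array, and normalize to a co-expressed reference fluorophore. For up to four copies, a workable transient recipe is 100 ng of tag plasmid and 400 ng of large-fragment plasmid per well of a 24-well plate, although this is not known to saturate the arrays. If the arrays serve only to label cells, fuse them to H2B or ΔSUMOstar, a truncated SUMOstar solubility tag. At least with split CFP2, unfused arrays are markedly dimmer, and GB1 is a poorer partner than ΔSUMOstar at eight copies. Inspect highly expressing cells, since at least one optimized red strand works at four copies but aggregates at eight when highly expressed.

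The related mNG3K also amplifies poorly, whereas sfGFP-derived tags more than double their signal at four copies without redesign. The redesigned mNG3A strand gives usable labels in both HeLa and MDCK cells. The same edits are unproven in other split proteins, so measure their gain before relying on repeats.

Use redesigned strands for mNG3A arrays by default. If you would rather keep the native strand, first compare one and four copies on your own fusion partner, with the same reference, plasmid ratio and total DNA. If four copies give more than about twice the signal, keep it for arrays of up to four copies. Otherwise, or for longer arrays, screen the redesigns and adopt the brightest one that beats the native array without aggregating.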